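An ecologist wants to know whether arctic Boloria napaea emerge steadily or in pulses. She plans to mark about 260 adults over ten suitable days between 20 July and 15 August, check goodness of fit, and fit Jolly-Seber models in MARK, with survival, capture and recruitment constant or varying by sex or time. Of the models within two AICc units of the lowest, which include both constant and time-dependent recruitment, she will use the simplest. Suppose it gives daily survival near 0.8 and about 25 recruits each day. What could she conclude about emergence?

The figures are plausible together. Daily survival of 0.8 implies a stay of roughly four to five days, and 25 recruits daily would sustain about 125 adults. The difficulty is where the steadiness comes from. A constant-recruitment model returns the same number for every day whatever the butterflies did, so that pattern is an assumption of the model.

Choosing the simplest of several similarly supported models is often harmless when they agree on the quantity of interest. Here they disagree on the very question being asked. With ten occasions, time-dependent recruitment costs roughly eight extra parameters, or about 16 AICc units. To finish within two units of the constant model, it must fit appreciably better, recovering nearly all of that penalty or more. The tie is therefore no evidence of steadiness, and her rule would select steady emergence even if the time-dependent model ranked first. An acceptable goodness-of-fit test would not help, since it mainly checks assumptions about survival and capture of marked animals.

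The sampling also limits what can be seen. Ten visits across 27 days leave gaps averaging three days, during which about half the adults present die or leave. A one-day burst is spread across its interval, and some individuals come and go unseen. Visiting only in suitable weather may further blur any pause during cold spells followed by a flush in warmth. Recruits also include immigrants as well as newly emerged adults.

She could conclude that recruitment averaged roughly 25 adults a day, if the competing models agree on the total, but that these data do not distinguish steady from pulsed emergence. She should present the interval-specific recruitment estimates with confidence intervals, scaled for interval length, along with model weights and model-averaged estimates. Recording wing wear at first capture would help identify fresh cohorts, while more frequent visits or emergence traps would test for pulses directly.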